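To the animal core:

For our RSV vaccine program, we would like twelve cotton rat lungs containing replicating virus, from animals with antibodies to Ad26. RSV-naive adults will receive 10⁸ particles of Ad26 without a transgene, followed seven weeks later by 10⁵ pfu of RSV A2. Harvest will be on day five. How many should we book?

Asking for immunized yet infected animals can be expensive, because the response being selected for often prevents the infection. With Ad26 encoding A2 prefusion F, seroconversion nearly always blocks lung A2, even at tenfold the inoculum. Breakthrough then takes RSV B Wash 18537 plus a marginal 2×10⁵ to 6×10⁵ particles.

That conflict requires immunity to RSV, and your vector encodes no RSV antigen. Antibodies to adenovirus won't neutralize the challenge, so virtually every rat should meet both conditions. Book fourteen, which allows for routine losses, and go ahead with your stated vector dose and the standard A2 challenge.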